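**Handout: Who enters the count?**

A Nissl counterstain lets microscopists outline neurons before asking how many received a fluorescent gene. After heavy dosing, some of the brightest neurons lose that stain, possibly because overexpression disrupts protein synthesis. Delivery is understated and toxicity concealed, so one must search the fluorescence channel too. Generally, a census can overlook precisely the cells that were affected most.

**Exercise**

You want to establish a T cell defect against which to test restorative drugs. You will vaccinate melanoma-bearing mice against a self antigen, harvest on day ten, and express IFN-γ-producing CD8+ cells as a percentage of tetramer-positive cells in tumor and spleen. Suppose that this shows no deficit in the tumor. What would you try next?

**Solution**

The calculation presumes that impairment spares the identifying stain. Where it doesn't, the total shrinks and harm is masked. Tetramer corresponds to the Nissl stain, and IFN-γ to the channel in which overlooked cells turn up. Tumor-infiltrating T cells of this specificity can miss the tetramer threshold, probably owing to low receptor density or affinity, yet respond to strong peptide. You might therefore abandon a model with a real defect.

Unlike the microscopist, you have separate aliquots and cannot add the missing cells back individually. Drop the percentage, since failed staining can more than offset lost cytokine production. Plot the two frequencies separately for tumor and blood. Fewer tetramer binders than producers, in tumor alone, would suggest undercounting.

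Then seek the defect directly. Titrate peptide tenfold from 1 µg/mL and normalize to each sample's plateau. Compare intermediate-dose responses, IFN-γ per positive cell and CD107a exposure with spleen, and use whichever is reduced as your drug-testing endpoint.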